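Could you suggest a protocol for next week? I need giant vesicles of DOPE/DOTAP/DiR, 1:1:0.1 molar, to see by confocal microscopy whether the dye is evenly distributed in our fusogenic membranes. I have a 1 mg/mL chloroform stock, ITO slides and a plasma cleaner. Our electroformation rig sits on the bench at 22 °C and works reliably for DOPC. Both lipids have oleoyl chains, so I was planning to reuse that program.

Move the chamber to 3 ± 1 °C for swelling. On the bench, expect essentially no usable vesicles, even with plasma cleaning and a stronger field. Your chains are fluid at 22 °C, but DiR at about 5 mol% promotes connections between bilayers from around room temperature upward. These probably stop the layers from separating. In the cold, the complete mixture is lamellar.

1. Spread 15 µL of stock on nitrogen-plasma-cleaned ITO and vacuum-dry for 15 minutes.
2. Fit a 1 mm spacer, fill with 150 mM sucrose, and swell cold for three hours.
3. Over successive cold runs, step the AC amplitude above your DOPC setting, watching both size and yield.
4. Coat the observation glass with 1 mg/mL avidin for 10 minutes and rinse.
5. Transfer into osmotically matched glucose, wait 30 minutes at 20 °C, and count only settled vesicles. You can image them at room temperature.

If nothing settles, measure the chamber's actual temperature first. Treat 3 °C as an empirical working value, since the optimum is not established.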